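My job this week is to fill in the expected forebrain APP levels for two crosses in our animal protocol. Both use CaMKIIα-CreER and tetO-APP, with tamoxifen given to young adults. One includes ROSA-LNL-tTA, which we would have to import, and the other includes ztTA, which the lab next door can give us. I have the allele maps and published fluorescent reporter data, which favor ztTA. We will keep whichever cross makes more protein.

A transgenic APP band arises at the end of a relay. Tamoxifen activates CreER, Cre removes a stop cassette, the converter produces tTA, and tTA turns on tetO-APP. Reporter fluorescence comes from a relay with different parts. Since one broken link can erase the output, I cannot turn a reporter advantage into an APP multiplier.

For this kind of cross, I will enter two to three times endogenous for ROSA-LNL-tTA and about one times for ztTA, which is liable to produce no detectable transgene despite its stronger promoter. That makes the import worthwhile.

These entries are provisional. The support is one laboratory's work with one responder and regimen, and a colony defect remains possible. Before expanding, I want about four induced triples, with matching groups of uninduced triples, converter-plus-responder, responder-only and nontransgenic mice. Two weeks after dosing, I will look for human APP with 6E10 against a positive lysate, then calculate Y188 signal over GAPDH relative to the nontransgenic mean. If nothing appears, excision PCR and tTA transcript measurements should help locate the break.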